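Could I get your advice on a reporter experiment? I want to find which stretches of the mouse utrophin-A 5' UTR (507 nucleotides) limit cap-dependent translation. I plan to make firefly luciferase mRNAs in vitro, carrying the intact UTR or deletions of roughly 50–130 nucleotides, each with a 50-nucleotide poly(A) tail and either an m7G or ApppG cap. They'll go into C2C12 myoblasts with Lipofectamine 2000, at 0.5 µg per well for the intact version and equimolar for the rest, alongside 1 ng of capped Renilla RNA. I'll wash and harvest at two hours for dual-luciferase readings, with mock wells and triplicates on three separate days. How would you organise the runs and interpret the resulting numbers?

The main alternative explanation to consider is that a deletion changes RNA survival, since luciferase output depends on both the amount of template and how well it is translated. Your early harvest limits this considerably. As a rough calculation, shortening the half-life from four hours to two lowers the protein accumulated over two hours by only about 15%, and by less when delivery is gradual. A twofold artefact would need the half-life to fall to around half an hour, which is unlikely for RNAs sharing a cap, coding region and tail. Whole-cell RT-qPCR would add little, because much lipofected RNA remains in endosomes and is never translated.

Differences in capping or integrity between preparations could also mimic a deletion effect. These should be modest if you transcribe everything in parallel, keep the first few transcribed nucleotides identical and confirm full-length products on a gel.

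Your design should therefore work as planned. Run every construct with both caps on each day, at matched subconfluent density, adding Renilla from a common mix and staggering transfections so that each well gets two hours. Subtract mock readings, divide firefly by Renilla, average the triplicates and express each result relative to that day's intact m7G RNA, giving three independent values per construct. A deletion that raises m7G output roughly twofold or more, while its ApppG counterpart stays far lower, identifies a stretch that limits cap-dependent translation. A rise with ApppG changes that reading only if it accounts for an appreciable share of the absolute m7G increase, so report both values alongside their ratio. Compare deletions of similar size to distinguish specific elements from simple shortening, and inspect the hits for lost structure, removed upstream start codons or new junction sequences. Partial relief from several deletions would suggest that repression is distributed along the UTR.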